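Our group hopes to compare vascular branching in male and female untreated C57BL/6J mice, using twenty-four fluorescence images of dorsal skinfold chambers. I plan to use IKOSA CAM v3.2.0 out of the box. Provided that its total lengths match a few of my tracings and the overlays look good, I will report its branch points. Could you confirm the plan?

Count the branches by hand instead. In these chambers, that tool reports up to about ten times the manual number even with matching lengths and good-looking overlays. It probably draws meshes within thick vessels and duplicates junctions, although differing counting rules may play a part. Look at your widest vessels first. Then decide whether capillaries count, and have one person trace all twenty-four images, skeletonize the tracings and count junctions, which takes about five hours. Compare the sexes on those counts, and keep the software for the lengths you have verified.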